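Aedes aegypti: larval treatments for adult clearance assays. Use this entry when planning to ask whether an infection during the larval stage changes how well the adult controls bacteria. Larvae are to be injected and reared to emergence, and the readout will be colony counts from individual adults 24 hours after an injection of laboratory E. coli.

Adult counts can depend on whether the larval inoculum was killed. In Anopheles gambiae, live E. coli lowers them by roughly 60–80% and undegradable microspheres by about 60%, but heat-killed E. coli hardly at all. Whether that failure extends to Aedes is not established.

1. Make live E. coli the main treatment, because killed cells alone could miss a real effect.
2. Split one cohort among live culture, the same culture heated, and sterile broth, so that only the inoculum differs.
3. Keep heated cells as a comparison unless both preparations lower adult counts similarly against broth.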